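Bathing Nicotiana benthamiana leaf discs in hemin without surfactant gives no detectable response from the heme sensor HS1(M7A), even in the cytosol. Hemin is then a misleading positive control, because a working sensor looks broken. Poor uptake is one untested explanation. Another is that hemin enters but goes undetected because it stays ferric or is quickly bound or degraded. A flat signal therefore does not show that cells or organelles exclude hemin.

To shift labile heme, use the plant's own pathway. The precursor 5-aminolevulinic acid (ALA) raises it in the cytosol, plastids and mitochondria. Heme quenches the sensor's EGFP but not its mKATE2, so the EGFP/mKATE2 fluorescence ratio falls. Gabaculine inhibits ALA synthesis, lowering heme and raising the ratio in the same compartments. Both work against buffer controls, although this recommendation does not rest on a matched comparison with hemin.

Apply 0.5, 1 or 2 mM ALA in 20 mM Tris, pH 7.4, for 24 hours in darkness. For gabaculine, start with 125, 250 or 500 µM in PBS for 24 hours. Do not validate in nuclei, which barely respond to gabaculine or to ALA up to 1 mM.

Results differ between labs, so check your tissue before trusting or rejecting hemin. Bathe age-matched discs expressing the cytosolic sensor in 0.5 mM hemin, 1 mM ALA or their respective vehicles for 24 hours in darkness. Surface hemin absorbs light, so include a brief hemin dip. Rinse, then image away from cut edges. If hemin reproducibly lowers the ratio below vehicle and dip controls, keep it. If only ALA works, use ALA and gabaculine, although this does not reveal why hemin failed. If neither works, troubleshoot the assay.

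The hemin failure is established at 0.5 mM in N. benthamiana discs with HS1(M7A). Do not assume that hemin either works or fails with the higher-affinity sensor HS1, surfactants, other species or other tissues. ALA and gabaculine also shift labile heme in Arabidopsis leaf plastids and mitochondria, although gabaculine's effect there is slight.

Hemin remains right for titrating purified sensor under controlled redox conditions or as an HPLC standard, since neither involves living cells. In leaves, validate the sensor with ALA and gabaculine, and rely on hemin as a positive control only once it has passed the check in your own tissue.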